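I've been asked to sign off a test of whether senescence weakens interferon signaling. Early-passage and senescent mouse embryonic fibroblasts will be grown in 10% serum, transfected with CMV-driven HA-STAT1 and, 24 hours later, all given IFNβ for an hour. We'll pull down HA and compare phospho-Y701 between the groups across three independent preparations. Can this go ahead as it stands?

What bothers me is that we would judge a pathway by a target that we have supplied in bulk. At unnatural abundance, a target may pick up its activating mark with no instruction from upstream. That contribution can remain when the pathway fails, and so conceal the failure.

Our HA band could therefore mix a receptor-driven signal with one caused by expression alone. If senescent cells respond poorly, the second could fill the gap, and I'd report that signaling is preserved. With every dish stimulated, I would have no way to notice. The pull-down offers no protection, since the unwanted phosphate would be on HA-STAT1 itself.

Overexpressed STAT1 can indeed carry phospho-Y701 in mouse fibroblasts without the type I receptor, enough to hide a severalfold defect. That rests on sparse evidence and doesn't hold in every lab, for reasons unknown. I need to find out what our cells do.

I'll send the plan back with endogenous STAT1 in untransfected cultures as the main readout, and untreated dishes for both ages. If the tag must stay, we first pilot wild-type and IFNAR1-knockout cells with and without IFNβ, including untransfected and empty-vector controls. We'll blot input lysates and score tagged and endogenous bands separately. Using less plasmid is sensible but unproven, so I'll accept a dose only if knockouts show little signal and wild-type cells respond clearly.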